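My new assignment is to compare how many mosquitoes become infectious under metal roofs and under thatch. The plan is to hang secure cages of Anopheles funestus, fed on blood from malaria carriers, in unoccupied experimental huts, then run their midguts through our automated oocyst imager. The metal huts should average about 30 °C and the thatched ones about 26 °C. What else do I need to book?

I need someone to dissect salivary glands, because the imager cannot tell which oocysts will deliver sporozoites. With one laboratory pairing of Anopheles gambiae and Plasmodium falciparum, delivery succeeds in nearly all surviving carriers at mild temperatures, but only about a seventh under constant 30 °C from feeding. That is reason to test funestus in huts that pass 28 °C. For each roof, I will follow gland prevalence to its plateau and divide by the imager's prevalence to get conversion. I will rank the roofs on gland results.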